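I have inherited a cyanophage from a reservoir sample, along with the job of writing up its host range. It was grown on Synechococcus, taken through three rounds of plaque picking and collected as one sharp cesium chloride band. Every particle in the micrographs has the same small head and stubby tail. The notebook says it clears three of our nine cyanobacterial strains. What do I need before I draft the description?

Clearing data arise from everything infectious in the tube, so those three strains belong to the stock for now. Picking works only if phages separate independently, the gradient sorts by density, and the microscope sees shape. Two look-alike phages could survive all three and even turn up together in a fresh plaque. Nobody can tell me how likely that is, so I need to check this tube.

I will treat the assay stock with nuclease, extract the particle DNA, sequence it deeply and assemble all clean reads de novo. Above all, I must inspect every viral contig, along with coverage and unmapped reads. Separate circular genomes, each with terminase, portal and capsid genes, mean separate phages.

If one genome explains essentially all viral reads, I can describe one phage. Otherwise I will design primers for each and test several fresh plaques, plus uninfected Synechococcus in case of a prophage. I will regrow and resequence any single-marker lysate, and report inseparable markers as co-occurring phages. Each cleared strain also needs a titer rise, with genome-specific quantitative PCR if the stock is mixed.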